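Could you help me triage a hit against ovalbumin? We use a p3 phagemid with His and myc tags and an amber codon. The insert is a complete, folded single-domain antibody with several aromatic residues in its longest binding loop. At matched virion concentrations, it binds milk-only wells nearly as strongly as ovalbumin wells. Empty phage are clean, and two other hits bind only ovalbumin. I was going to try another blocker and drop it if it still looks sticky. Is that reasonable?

Yes, go ahead. The vector's long tagged linker becomes a suspect when it carries a short hydrophobic peptide, because the two together can produce background that control clones miss. That situation calls for a retest on about three alanines. Your insert is a folded antibody domain, the kind of cargo this vector was built for, and its aromatic loop is held within that domain. You have no particular reason to rebuild the linker.

First, repeat the dilution series with fresh phage, using milk on one plate and an unrelated blocker, such as fish gelatin, on another. Keep your usual detergent washes and match the virion concentrations again.

On each plate, include ovalbumin, an unrelated protein and blocker alone. Run empty phage and one of your selective hits alongside.

If the background appears only with milk, the antibody probably recognizes a milk component, and you can judge whether that matters for your application. If it binds broadly, drop it as nonspecific. Meanwhile, take the two selective hits forward to soluble expression.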